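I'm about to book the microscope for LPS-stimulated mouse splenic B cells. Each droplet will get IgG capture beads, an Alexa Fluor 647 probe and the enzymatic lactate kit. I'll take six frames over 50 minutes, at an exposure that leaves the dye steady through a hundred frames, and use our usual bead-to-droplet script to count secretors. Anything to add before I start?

With that exposure margin, photobleaching needn't trouble you. But you are reading a ratio in a vessel where a cell sits in another assay's chemistry. If the two jointly attack the label, numerator and denominator can sink together, and the ratio looks respectable while the measurement fails.

Your kit and a variable, often large, share of B cells do just that to Alexa Fluor 647, probably by oxidizing it. The script could count those cells as nonsecretors when their secretion simply can't be read.

Add a live-cell trial with and without kit, and have the script output whole-droplet intensity. Expect occupied droplets with kit to split into flat and falling traces while empty neighbours hold steady. Flag percentage losses beyond the median plus three standard deviations for occupied, kit-free droplets. That may be near 10%, but derive your own. List flagged cells as unmeasurable, and if there are many, count secretors in the kit-free run.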